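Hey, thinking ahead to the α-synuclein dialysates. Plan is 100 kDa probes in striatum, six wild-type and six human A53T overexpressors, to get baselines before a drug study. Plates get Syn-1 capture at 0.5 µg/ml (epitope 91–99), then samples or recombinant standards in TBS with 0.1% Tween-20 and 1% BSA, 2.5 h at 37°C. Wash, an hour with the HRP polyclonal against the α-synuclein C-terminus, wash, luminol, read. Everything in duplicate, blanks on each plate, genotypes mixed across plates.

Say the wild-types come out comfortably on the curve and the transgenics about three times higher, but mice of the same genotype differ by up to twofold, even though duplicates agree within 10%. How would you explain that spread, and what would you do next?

That's an ordinary spread for protein microdialysis, most likely from differences in probe recovery plus real variation between mice. I'd go ahead with the drug study, using each animal as its own baseline.

Duplicates within 10% mean that well-to-well error is far too small to explain a twofold range, and your wild-types are clear of the noisy bottom of the curve. Recovery is much less uniform. Only a small fraction of extracellular α-synuclein crosses a 100 kDa membrane, and that fraction shifts with the individual probe, its placement, fouling and flow. These differences should scatter both genotypes alike, so a threefold gap with six mice each should still be clear on log-transformed values.

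For the drug study, collect three or four stable baseline fractions per mouse, express later samples as a percentage of their mean, and compare with vehicle over the same period. A steady difference in recovery then cancels out. Keep the flow rate fixed and run each mouse's whole series on one plate. The ELISA can stay as it is.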